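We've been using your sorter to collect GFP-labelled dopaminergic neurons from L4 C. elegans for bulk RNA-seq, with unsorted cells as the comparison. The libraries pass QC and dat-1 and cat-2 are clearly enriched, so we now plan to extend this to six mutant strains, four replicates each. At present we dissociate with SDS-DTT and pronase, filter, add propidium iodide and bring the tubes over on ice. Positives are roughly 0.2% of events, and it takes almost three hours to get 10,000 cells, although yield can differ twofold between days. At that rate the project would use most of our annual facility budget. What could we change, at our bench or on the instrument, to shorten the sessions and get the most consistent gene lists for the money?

I'd look first at the event rate. At 0.2%, 10,000 positives means five million events, so three hours works out at only about 460 per second before losses. Most droplet sorters can handle several thousand per second with a 100 micron nozzle. If the displayed rate is that low, resuspend in a fifth of the volume and aim for 3,000 to 5,000 per second, which could bring each sample down to about 30 minutes. If it is already high, check sort efficiency and aborts, because you are losing most of your positives.

Debris is the next target. Wash the worms thoroughly to remove bacteria, wash the cells after digestion, and filter just before loading. Raise the scatter threshold cautiously, since these neurons are small and ignored debris still enters the droplets. If coincidences remain limiting, try a fast enrichment sort followed by a purity sort, although the second pass costs cells.

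The variable yield most likely comes from staging and digestion. Use tightly synchronised worms, a fixed pellet volume, freshly thawed SDS-DTT timed exactly, and one pronase lot, judging the endpoint under the microscope. Set gates with GFP-negative worms, plotting GFP against a neighbouring channel to exclude gut autofluorescence.

You may also need fewer cells. With a low-input library kit, 3,000 to 5,000 sorted directly into lysis buffer is often enough. Split one preparation into 3,000 and 10,000 cells, compare genes detected, and then keep the number fixed. Keep all four replicates, as they buy more consistency than extra cells do.

Bring three or four strains per session with staggered preparations, including wild type each time, and put day in the analysis model. For mutant effects, the comparison is sorted mutant against sorted wild type, so you can freeze the unsorted aliquots and sequence them only if you need cell specificity. Before booking, check each mutant for dimmer GFP, missing neurons or delayed development, which would change what you collect.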